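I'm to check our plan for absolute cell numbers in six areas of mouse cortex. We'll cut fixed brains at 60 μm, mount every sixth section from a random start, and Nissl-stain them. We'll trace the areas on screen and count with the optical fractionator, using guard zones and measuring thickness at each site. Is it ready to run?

Shrinkage needn't trouble me, since this estimator uses sampling fractions and we measure the final thickness.

Regional totals from cut-up tissue make me think about missing material, though. When cortical sections are microdissected and homogenized for isotropic fractionation, the sums can be 25-30% low, probably because small losses mount up over many loose fragments. That method needs an intact hemisphere for calibration, or a borrowed factor near 1.4.

But our counts are stereological. The areas are only outlines on mounted sections, and the guard zones keep us away from the cut faces. Applying that factor would inflate our numbers. I'll approve the plan as written, multiply the counts by the reciprocals of the section, area and thickness sampling fractions, and report those estimates.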